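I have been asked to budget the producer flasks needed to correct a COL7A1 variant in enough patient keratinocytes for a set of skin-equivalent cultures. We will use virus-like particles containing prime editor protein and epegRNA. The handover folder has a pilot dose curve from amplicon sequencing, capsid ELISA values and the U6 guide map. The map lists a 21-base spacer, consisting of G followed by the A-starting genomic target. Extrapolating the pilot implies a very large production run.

My flask count depends on editing per particle, and that leading G makes me doubt the pilot is the right baseline. The cells get one brief dose, with guide probably limiting. An overhanging base can cost around three- to fivefold at some targets, so scaling this construct could waste much of the budget.

I will first make two 20-base spacers, one retaining the A and one substituting G for it, and check that cloning adds nothing. I will package and concentrate both beside the old guide, then run replicated, ELISA-matched dose series in these keratinocytes. Around day three I will score correct reads without indels over all aligned reads, comparing below saturation.

I cannot simply divide the budget by five. The evidence is limited to a few cultured-cell targets, and ours may gain little. Instead I will read the required particles per cell from the best construct's curve, multiply by the number of cells, and divide by recovered particles per flask. Until then, my estimate stays provisional.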